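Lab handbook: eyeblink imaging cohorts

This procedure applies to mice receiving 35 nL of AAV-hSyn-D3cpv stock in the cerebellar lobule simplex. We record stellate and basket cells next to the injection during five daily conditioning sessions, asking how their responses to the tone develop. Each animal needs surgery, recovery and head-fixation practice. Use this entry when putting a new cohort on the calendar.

1. Skip the three-week expression wait. These cells brighten by days 3–4 and may degenerate around day 6.
2. Give 15% mannitol (30 mL/kg, intraperitoneally) 15 minutes before the virus, because it extends usability to roughly day 12.
3. Finish by day 10 for safety. Subtracting four daily intervals means starting by day 6.
4. Familiarize mice before surgery, leaving days 3–4 for head-fixation practice after recovery.
5. Pilot each batch, since these timings have limited support. End recordings two to three days before axons first bead.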